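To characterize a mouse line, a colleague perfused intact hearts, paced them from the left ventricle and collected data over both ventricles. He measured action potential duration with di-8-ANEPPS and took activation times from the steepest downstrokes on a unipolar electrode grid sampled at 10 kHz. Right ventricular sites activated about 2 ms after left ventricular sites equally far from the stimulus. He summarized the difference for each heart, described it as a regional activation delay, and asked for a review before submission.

These activation times arise from the sharp extracellular deflection produced as excitation passes beneath each electrode. A similar lag would need scrutiny if it came from half-amplitude fluorescence timing, because light from the septum probably adds a slow phase to right ventricular upstrokes and can make them read about 2 ms late. Here, the dye supplied only action potential durations, so that optical bias cannot enter the activation map.

His analysis is appropriate. He should report the regional delay as planned, with its mean and confidence interval across hearts.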